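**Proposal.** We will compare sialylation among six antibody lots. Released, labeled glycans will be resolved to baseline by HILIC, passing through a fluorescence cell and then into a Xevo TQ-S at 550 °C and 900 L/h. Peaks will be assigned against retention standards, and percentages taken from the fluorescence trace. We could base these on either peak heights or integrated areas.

**Review.** The method exposes labile analytes to an energetic detection step. Such steps can turn one member of a family into another, so that the profile partly describes the instrument. In glycopeptide MRM on this spectrometer, sialylated forms can be counted as smaller ones. There, desolvation temperature, gas flow and the weaker influence of capillary voltage need joint tuning against measured fragmentation, which a cone ramp can miss.

For that bias to arise, though, breakage must precede the measurement. These glycans are counted optically before they reach the spray, and their assignments rest on retention. Nothing in the source can alter either, so it needs no retuning.

Use integrated areas, since heights underrepresent broader peaks, and report each as a percentage of total glycan fluorescence.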